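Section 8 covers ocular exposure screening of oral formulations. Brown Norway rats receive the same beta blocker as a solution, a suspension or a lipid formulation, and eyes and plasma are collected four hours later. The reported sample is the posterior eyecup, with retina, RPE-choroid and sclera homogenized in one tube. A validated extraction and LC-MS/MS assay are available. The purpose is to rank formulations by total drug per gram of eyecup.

Dissect these eyes fresh. A 90-minute formalin fixation is useful when retina is reported separately, because traces of drug-laden pigment can multiply its apparent concentration. Here the layers share a tube, so pigment passing between them changes nothing.

1. Enucleate promptly after euthanasia and chill the globe, to limit postmortem changes.
2. Trim away muscle, fat and optic nerve, since they contribute weight and drug of their own.
3. Open the eye at the limbus and remove the cornea, lens and entire iris-ciliary body. Ciliary remnants are pigmented and could raise the result.
4. Clear the vitreous and blot each cup in the same way, because retained fluid dilutes the tissue.
5. Weigh the cup intact and freeze it. Peeling the layers would only lose material.
6. Homogenize and extract by the validated procedure, with pigmented-tissue quality controls, because melanin can hold drug back from the solvent.
7. Compare formulations in ng/g, averaging the two eyes of each rat because they are not independent. Label the values as posterior eyecup so that nobody reads them as retinal concentrations.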